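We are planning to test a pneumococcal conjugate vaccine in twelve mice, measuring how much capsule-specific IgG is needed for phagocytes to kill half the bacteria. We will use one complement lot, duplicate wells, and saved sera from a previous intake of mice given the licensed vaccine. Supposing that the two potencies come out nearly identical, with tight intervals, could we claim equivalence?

Best answer: Those intervals describe variation within each intake. Anything common to a whole group is invisible to them, making the estimate look firmer than it is. In brain imaging, likewise, the network layer that best matches a region can hold across participants yet change with the comparison metric.

Your fixed ingredient is the intake, and a responsive one might disguise an inferior vaccine. In rabbit malaria work, thin evidence indicates unexplained two- to threefold potency differences between identically vaccinated cohorts, which retesting doesn't remove. For mice that is only a suspicion, but it leaves equivalence unproven.

Randomize one intake among candidate, licensed vaccine and negative controls, and judge the concurrent ratio's interval against a prespecified margin. Use the saved sera only as a check. If they reproduce their old values but differ from the fresh licensed-vaccine group, that points to a cohort or lot effect rather than drift.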